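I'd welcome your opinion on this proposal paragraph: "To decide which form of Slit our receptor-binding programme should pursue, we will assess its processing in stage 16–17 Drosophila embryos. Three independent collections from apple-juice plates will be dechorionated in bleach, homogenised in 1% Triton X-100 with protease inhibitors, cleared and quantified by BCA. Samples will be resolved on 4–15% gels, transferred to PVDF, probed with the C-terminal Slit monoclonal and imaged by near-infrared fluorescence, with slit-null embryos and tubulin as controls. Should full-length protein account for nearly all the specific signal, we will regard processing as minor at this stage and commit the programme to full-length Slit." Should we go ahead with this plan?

Picture what cleavage gives us. Full-length Slit, at roughly 180 to 200 kDa, yields a large N-terminal fragment carrying the Robo-binding site and a C-terminal fragment of roughly 55 to 60 kDa. Our antibody sees the full-length protein and the small fragment, so the cleaved form most relevant to Robo binding is invisible.

Much of the method holds up. The gradient gel covers these sizes, null embryos identify specific bands, and near-infrared detection supports quantification. Brief bleaching leaves the embryo protected inside its vitelline membrane. Cleavage after lysis is limited by the inhibitors and would exaggerate processing anyway, as would poor transfer of the large protein. Neither would falsely favour full-length Slit.

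The difficulty is that we are using the C-terminal fragment to count its partner. The two are made in equal numbers, but their abundance depends on how long each survives. The N-terminal fragment tends to associate with cell surfaces and matrix, whereas the C-terminal fragment is more diffusible and may be cleared sooner. Diffusion alone wouldn't remove it from a whole-embryo lysate, but degradation would. We could therefore see almost exclusively full-length signal in embryos holding plenty of active N-terminal Slit, and neither control would warn us. Labs report mixed results here, with some readily detecting the C-terminal fragment in embryos and others seldom seeing it. Clearing a Triton extract adds a related risk, because matrix-bound Slit may be discarded in the pellet.

I'm fairly confident that the decision rule is unsafe, although I can't say how unequal the turnover is. Before committing, we should make two changes. We should probe with an N-terminal antibody validated against the nulls, so that full-length and N-terminal Slit are compared through a shared epitope. We should also run the SDS-solubilised pellet beside the supernatant. If full-length protein still dominates across both fractions, choosing it carries much less risk.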